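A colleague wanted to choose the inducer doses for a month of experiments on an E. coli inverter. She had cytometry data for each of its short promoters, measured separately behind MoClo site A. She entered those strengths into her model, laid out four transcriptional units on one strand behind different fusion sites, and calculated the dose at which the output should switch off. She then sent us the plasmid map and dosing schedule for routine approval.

The schedule is premature, because three of the four units no longer have the junction behind which their promoters were measured. Polymerase contacts the scar just upstream of a short promoter, and changing those four bases can move expression more than tenfold. A repressor made at a tenth of its modeled level could leave the output permanently on. No common correction will do, since promoters respond differently to the same scar.

She should measure each promoter behind its intended junction. Where the margin is inadequate, she should restore the original junction or insulate, and insulating all four is worth considering. Designed neutral spacers are undependable. Instead, she should insert 36 random bases between scar and promoter in each promoter's worst context and screen about two 96-well plates by cytometry against the original geometric mean. Regulated promoters need testing induced and uninduced, with their regulator present.

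After retesting and sequencing, she should give any repeated promoters different spacers to limit recombination. Doses can be chosen once the assembled circuit holds its levels and on/off ratio when its units are reordered.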